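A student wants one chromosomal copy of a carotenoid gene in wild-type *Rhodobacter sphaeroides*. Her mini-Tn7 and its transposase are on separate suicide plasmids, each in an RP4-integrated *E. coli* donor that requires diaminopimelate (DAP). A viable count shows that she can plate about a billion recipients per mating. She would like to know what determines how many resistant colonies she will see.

Each colony requires a recipient to acquire the transposon and complete insertion before that plasmid is lost. As a rough model,

colonies = N × d × t,

where N is recipients plated, d is the fraction receiving the transposon, and t is the fraction of those achieving insertion.

With two suicide plasmids, t requires a second delivery and a sufficient burst of transposase. In this species, N × d × t can fall below one, even with RP4 in both donors.

To raise t, supply the enzyme in advance. She should grow recipients carrying constitutive tnsABCD on pBBR1 under selection, mate in the transposon, and cure integrants by unselected growth and patching. Recovery improves substantially, although brief expression is only the probable bottleneck.

The model does not predict the other remedy: a seemingly superfluous pEVS104 helper strain also recovers integrants. She should include a DAP-dependent one from the outset, matching the transposon donor's volume, and select without DAP.

Because evidence is scant, she should measure d × t herself as resistant CFU divided by total recipient CFU.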